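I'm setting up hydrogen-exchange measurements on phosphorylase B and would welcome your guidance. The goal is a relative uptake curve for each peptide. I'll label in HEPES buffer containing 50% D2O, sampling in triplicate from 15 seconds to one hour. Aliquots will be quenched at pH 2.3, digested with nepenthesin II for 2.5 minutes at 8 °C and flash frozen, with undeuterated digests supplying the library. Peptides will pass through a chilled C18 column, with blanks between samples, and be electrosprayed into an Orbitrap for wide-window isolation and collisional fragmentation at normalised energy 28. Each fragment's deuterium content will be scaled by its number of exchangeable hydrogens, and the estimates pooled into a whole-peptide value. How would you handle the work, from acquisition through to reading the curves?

Let's begin with what a fragment's mass shift reports. Collisional activation scrambles deuterium across a peptide's labile sites before it breaks. That would defeat residue-level mapping, but we want whole-peptide uptake. With essentially complete scrambling, as expected here, each fragment carries a share proportional to its labile hydrogens, so our scaling works. We count side-chain, terminal and charging hydrogens as well as backbone amides. A fragment holding 10 of 25 sites and 1.2 deuteriums then implies 3 in the peptide.

What else could move a centroid? Wide windows admit other peptides whose fragments may overlap, and window edges can clip an isotope envelope. At Orbitrap resolution, interference should affect a minority of fragments, which will disagree with their siblings, and overlapping windows deal with clipping. With no uptake at all, clean fragments would sit at their undeuterated centroids.

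Back-exchange could hide signal, but 2.5 minutes at pH 2.3 and 8 °C, followed by chilled chromatography, should preserve most of the label. With consistent handling, losses lower each peptide's curve without erasing its time course.

We can therefore proceed as planned. We build the library, thaw each sample identically just before injection, and overlap windows enough to contain each deuterated envelope whole. We select clean, co-eluting fragments, subtract their undeuterated centroid masses, scale them and pool them with outlier rejection, checking against well-resolved precursors where available. Then we plot uptake against log time. Early rises indicate exposed or flexible backbone, while slow or low uptake indicates protection. With 50% D2O, the ceiling is at most half the measurable amides, reduced further by back-exchange, so a plateau below 50% need not mean protection. We read each curve as relative uptake for the whole peptide, without assigning differences between fragments to particular residues.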